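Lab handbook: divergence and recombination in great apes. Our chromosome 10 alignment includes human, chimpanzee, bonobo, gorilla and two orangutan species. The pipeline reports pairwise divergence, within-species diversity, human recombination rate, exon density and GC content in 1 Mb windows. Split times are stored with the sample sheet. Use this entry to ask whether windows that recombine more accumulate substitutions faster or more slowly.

1. Plot divergence along the chromosome for successively deeper splits. Ends that curve increasingly upward can dominate the analysis because they also recombine heavily.
2. Compute each pair's divergence–recombination covariance for the whole chromosome and the middle half. This matters most, because trimming can turn a positive, rising covariance into a negative, falling one. Move the cutoff around the upturn to check the sign.
3. Plot covariance against split time. The slope estimates 2·Cov(substitution rate, recombination). Avoid correlation, whose denominator also grows with time.
4. Compare the change with diversity–recombination covariances in living species. A much larger change makes bigger ancestral populations an unlikely explanation.
5. Repeat with exon density, where constraint predicts a decline. Check whether exons or GC content explain the recombination trend.
6. Resample identical blocks across pairs for intervals, because pairs spanning one node are nearly duplicates.
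7. Report both regions separately. A negative, falling interior covariance suggests purifying selection, although mutation rate variation remains possible. Findings differ among labs, so test every chromosome you add.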